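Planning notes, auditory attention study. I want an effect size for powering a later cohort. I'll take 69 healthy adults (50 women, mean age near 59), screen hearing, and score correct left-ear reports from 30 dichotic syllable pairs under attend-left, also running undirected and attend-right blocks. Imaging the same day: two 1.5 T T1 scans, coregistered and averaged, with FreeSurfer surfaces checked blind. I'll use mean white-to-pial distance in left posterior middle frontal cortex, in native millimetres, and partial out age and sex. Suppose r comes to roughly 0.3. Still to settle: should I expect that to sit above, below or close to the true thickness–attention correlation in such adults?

I should expect it to sit a little below, since noise in both measures weakens correlations and a prespecified region avoids selection inflation. Assuming reliabilities of roughly 0.75 for attention and 0.85 for thickness, 0.3 corresponds to about 0.38.

Could leaving out intracranial volume distort this? Head size would need to track both measures appreciably. It mainly affects area and volume, barely thickness, and I already adjust for sex. Even residual correlations of 0.1 with each would shift r by only about 0.01.

Modest underestimation remains my expectation, although sampling error could put this estimate on either side (95% interval roughly 0.06 to 0.50). I'll power on the uncorrected value, with some margin.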